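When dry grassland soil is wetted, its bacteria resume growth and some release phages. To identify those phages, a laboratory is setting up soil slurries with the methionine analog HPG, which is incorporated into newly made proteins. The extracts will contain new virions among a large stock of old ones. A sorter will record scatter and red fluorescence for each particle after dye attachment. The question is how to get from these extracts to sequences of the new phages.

The customary choice is a 15–30 minute copper click, kept brief to protect DNA. Its flaw is that a virion too dim to sort contributes no DNA at all.

A particle's measured fluorescence is roughly F = Nfq + B, where N is its number of accessible HPG residues, f is the fraction coupled, q is the signal per dye and B is background. Detection requires Nfq to exceed the spread of B. Because N is tiny for virions, we must raise f while keeping B small.

Diluting the dye probably reduces the nonspecific part of B. However, in a simple model with dye in excess, f = 1 − exp(−kct), so a lower concentration c demands a longer time t. The coefficient k depends on Cu(I), which oxygen consumes while generating species that attack DNA. A long reaction therefore calls for oxygen exclusion and plentiful catalyst, reductant and protectants. The procedure follows.

1. Incubate slurries with 10 µM HPG and without it.
2. Concentrate the extracted particles, washing three times on 100 kDa filters with 0.02 µm-filtered PBS.
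3. From fresh, argon-bubbled solutions, assemble about 250 µL at 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine.
4. Let it stand six hours at room temperature, dark and sealed with little headspace.
5. Wash again at 100 kDa, counterstain with SYBR Gold and hold at 4 °C for at most 12 hours.
6. Sort on AF647 versus side scatter, above the equally treated no-HPG control, which measures B, including chlorophyll.
7. Open the particles with liquid nitrogen and alkaline treatment, then use multiple displacement amplification.

This argument neither proves six hours optimal nor explains why background can actually fall. For soil, test 30 minutes alongside, with matched controls and settings, and adopt it only if separation is adequate. Verify double staining microscopically and compare contigs at equal particle numbers and depth. RNA viruses and genomes under 10 kb will remain hard to recover.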